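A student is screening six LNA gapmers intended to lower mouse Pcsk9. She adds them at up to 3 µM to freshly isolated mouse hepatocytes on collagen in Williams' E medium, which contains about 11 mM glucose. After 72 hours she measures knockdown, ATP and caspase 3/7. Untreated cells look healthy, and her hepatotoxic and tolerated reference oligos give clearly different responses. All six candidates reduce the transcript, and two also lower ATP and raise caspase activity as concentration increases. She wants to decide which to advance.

**1. When can culture medium conceal gapmer toxicity, and does that apply here?**

The problem arises in hepatoma lines such as Huh-7, which make much of their ATP by glycolysis when given glucose and can therefore survive mitochondrial injury. Those cells respond more clearly when galactose replaces glucose. This student, however, has freshly isolated hepatocytes, which already depend on oxidative phosphorylation. Her references also show that the cultures can report toxicity. She should keep her medium and analyze the plates she has.

**2. How should she turn the readings into a decision?**

First, she subtracts the cell-free background from every ATP and caspase reading. Second, she divides each corrected value by the mean corrected value of oligo-free cells on the same plate:

Relative signal = (treated − blank) / (untreated − blank).

Third, she plots both relative signals against concentration and checks that replicate wells agree. Fourth, she sets thresholds that distinguish the hepatotoxic reference from the tolerated one. Fifth, she flags any candidate whose ATP loss or caspase activation grows with concentration and crosses a threshold. Finally, she confirms the calls in an independent hepatocyte preparation, since isolations vary. She can add propidium iodide staining to check that falling ATP reflects cell death.

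**3. What can she conclude about the six candidates?**

The two that lower ATP and activate caspases should be set aside if they meet those criteria. The other four can advance in order of potency. Their negative results are meaningful because knockdown shows that the oligos entered, while the toxic reference shows that the cells could respond to injury. Animal testing is still needed, since hepatocyte cultures can miss immune-mediated toxicity. She should also avoid claiming that the flagged pair would cause apoptosis in the liver, because caspase activation in culture does not establish that.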